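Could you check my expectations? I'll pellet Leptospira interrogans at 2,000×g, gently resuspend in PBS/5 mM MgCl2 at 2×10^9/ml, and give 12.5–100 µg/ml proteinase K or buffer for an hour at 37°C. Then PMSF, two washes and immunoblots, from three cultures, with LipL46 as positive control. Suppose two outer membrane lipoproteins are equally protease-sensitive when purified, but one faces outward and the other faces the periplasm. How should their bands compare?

Your comparison depends on the outer membrane keeping proteinase K, an enzyme of about 29 kDa, out of the periplasm. The leptospiral outer membrane is fragile, so damage during handling is a fair concern. However, low-speed pelleting, gentle resuspension and magnesium all favour its preservation. A few broken cells would remove only a small share of the periplasmic band. To erase the contrast, much of the population would have to become permeable, which is unlikely under these conditions. LipL46 shows only that digestion worked, so reprobe for a periplasmic protein such as FlaA1 to document integrity, particularly at the highest dose.

An outward-facing protein could also be partly shielded by lipopolysaccharide or neighbouring proteins, despite being sensitive when purified. That could leave a residual band, but complete protection against an hour with this broadly specific protease is the less likely outcome. Digestion after lysis should be minor once you have added PMSF and washed twice.

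You should see the outward-facing lipoprotein's band weaken as proteinase K increases, broadly like LipL46 and possibly with smaller fragments. The periplasm-facing lipoprotein should stay close to its buffer control. Equal sensitivity when purified lets you attribute that difference to accessibility in the cell.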